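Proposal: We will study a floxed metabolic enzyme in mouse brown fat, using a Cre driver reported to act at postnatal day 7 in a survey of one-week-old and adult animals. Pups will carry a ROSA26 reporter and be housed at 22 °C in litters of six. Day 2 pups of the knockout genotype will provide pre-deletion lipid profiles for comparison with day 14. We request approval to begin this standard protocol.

Review: The reference group is defined as unaffected because it is younger than the earliest animals in someone else's survey. Yet a survey cannot date anything that precedes its first sample. Whenever that sample is already positive, the true start could be hours or weeks earlier.

Brown fat develops before birth, so the day 2 tissue may already be recombined and short of enzyme. You would be comparing two ages of knockout, and could mistake ordinary maturation for the effect of deletion while missing changes present in both groups.

I have no evidence that this driver does start early, but the assumption can fail elsewhere. The Sertoli-cell driver AMH-Cre is generally assigned to embryonic day (E) 14–15. It can nevertheless give essentially complete reporter labeling by E12.5, followed about a day later by loss of the target protein, so its onset has to be sought before E12.5. Results vary among labs, which makes a local check necessary.

Please first examine brown fat at E15.5, E18.5 and day 2, scoring reporter and enzyme separately and testing target excision by PCR. Keep the day 2 baseline only if the allele is intact. Otherwise, report deletion as occurring by the earliest positive stage, and compare knockouts with age-matched Cre-positive controls carrying wild-type alleles.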